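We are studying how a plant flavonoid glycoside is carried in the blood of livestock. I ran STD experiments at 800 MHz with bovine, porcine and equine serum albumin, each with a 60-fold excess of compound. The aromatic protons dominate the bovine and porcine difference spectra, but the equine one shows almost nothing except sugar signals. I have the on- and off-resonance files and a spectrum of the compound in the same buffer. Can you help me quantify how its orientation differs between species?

The missing signals belong to rings that can undergo large shifts on binding, which at 800 MHz favors exchange broadening. A buried ring could therefore give no STD, despite your ligand excess.

First overlay each albumin's off-resonance spectrum, recorded without a relaxation filter, on the free compound's at matching field and temperature. If the aromatic lines selectively collapse with equine albumin, omit its percentage map. Report the rings as probably involved, with unmeasurable STD, alongside the sugar contacts, and compare species qualitatively. Normalize only datasets without marked selective broadening.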